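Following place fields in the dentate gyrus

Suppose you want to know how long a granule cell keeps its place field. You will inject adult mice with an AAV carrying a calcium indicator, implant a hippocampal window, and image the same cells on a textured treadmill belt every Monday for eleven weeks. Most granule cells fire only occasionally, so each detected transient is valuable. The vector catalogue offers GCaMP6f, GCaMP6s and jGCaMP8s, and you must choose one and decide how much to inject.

Choose GCaMP6f, at the lowest dose that gives usable signals. The slower GCaMP6s and jGCaMP8s detect more small events, but strong viral expression of either in granule cells can cause generalized seizures, typically six to eight weeks after injection. Your place fields would then come from an epileptic hippocampus, which is a worse problem than missed transients. Comparably delivered GCaMP6f rarely has this effect. Because the evidence is limited, first test several dilutions in implanted mice for all eleven weeks, recording 24–48 hours of EEG with video each week.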